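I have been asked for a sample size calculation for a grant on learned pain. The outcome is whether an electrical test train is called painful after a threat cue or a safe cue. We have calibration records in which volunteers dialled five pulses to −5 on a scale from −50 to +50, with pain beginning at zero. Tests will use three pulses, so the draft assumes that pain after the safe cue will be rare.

First I must measure that baseline by piloting computer-delivered tests scattered among conditioning trials. Self-chosen currents can hurt considerably more at test, so despite −5 and fewer pulses, my "rare" could be around three quarters. I cannot rely on recalibration either, since ratings may climb even as people choose more current.

If painful reports average well over half across cues, I will try two pulses or −10. Neither is proven, so I will repeat the pilot and check that the painful train still hurts. Then I can calculate sample size from within-person cue differences.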